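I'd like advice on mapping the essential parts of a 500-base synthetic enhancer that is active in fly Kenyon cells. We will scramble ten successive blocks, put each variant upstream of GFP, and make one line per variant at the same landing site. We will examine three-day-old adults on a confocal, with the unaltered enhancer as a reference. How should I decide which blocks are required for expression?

Your map will be built from disappearances, each seen in a different set of animals. A vanished signal can mean that its source has been switched off, or that the source itself is gone or changed. The signal alone can't distinguish these.

You will want to read a dark variant as evidence that its block is needed for transcription. But that line may have lost its Kenyon cells or altered their identity, and your reference line only shows that the cells exist in the reference line. You would then mark a block as essential without having tested it, and perhaps spend months seeking a factor that binds there. I can't predict whether any of your variants will behave this way.

So score a block as required only when GFP is lost from cells that an independent marker still identifies. Stain about ten brains per variant with mouse anti-Dachshund and rabbit anti-GFP. Use age-matched reference brains to define normal marker intensity and cluster size, and take stacks through the entire Kenyon cell body clusters.

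A normal Dachshund pattern without GFP supports a requirement at that age. If the clusters lack both signals although Dachshund stains other neurons, label that block inconclusive on your map. This wouldn't prove that cells died or that the variant was responsible, so follow it with a second marker and an independent transformant.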